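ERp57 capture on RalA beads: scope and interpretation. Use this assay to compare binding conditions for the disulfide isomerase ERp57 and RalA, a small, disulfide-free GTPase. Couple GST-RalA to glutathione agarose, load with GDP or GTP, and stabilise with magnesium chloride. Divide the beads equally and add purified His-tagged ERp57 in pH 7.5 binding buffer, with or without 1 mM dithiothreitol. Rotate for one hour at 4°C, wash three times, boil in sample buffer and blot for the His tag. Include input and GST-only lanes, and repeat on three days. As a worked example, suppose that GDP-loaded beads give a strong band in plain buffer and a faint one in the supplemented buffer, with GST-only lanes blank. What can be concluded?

I'll start with the bait, because losing it would also weaken the band. The beads are loaded before being divided, so both portions begin with the same RalA-GDP. Could dithiothreitol strip it off? At 1 mM it neither competes effectively with immobilised glutathione nor removes appreciable magnesium, and RalA has no structural disulfide to break. Bait and nucleotide should survive similarly in both tubes.

Next I follow ERp57. Its two catalytic cysteine pairs can be disulfides or free thiols. Purified protein handled in air without reductant is commonly at least partly oxidised, and 1 mM dithiothreitol should shift it towards the reduced form. That makes ERp57 the obvious target of the additive. Whatever binds less tightly then leaves in the supernatant or washes.

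Could some instead remain covalently attached through a mixed disulfide? Being disulfide-free does not mean that RalA lacks cysteines, so I can't strictly exclude this. However, GST also carries cysteines and captures nothing, and the second cysteine in each intact ERp57 active site normally resolves such intermediates quickly. They are unlikely to account for most of a strong band. A thiol-blocked, nonreducing gel would test this if the bond type matters.

Finally, boiling releases the retained protein from both sets of beads, and detection of the His tag does not depend on its earlier redox state. The tag plays no part in capture, so there is no nickel resin for the reductant to damage. The faint band should therefore mean that less ERp57 was retained.

I would conclude that ERp57 binds RalA-GDP directly and that reducing conditions weaken the interaction, most likely because oxidised ERp57 is the better binding partner. This does not identify the cysteines responsible, and any claim of GDP preference needs the corresponding GTP lanes.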